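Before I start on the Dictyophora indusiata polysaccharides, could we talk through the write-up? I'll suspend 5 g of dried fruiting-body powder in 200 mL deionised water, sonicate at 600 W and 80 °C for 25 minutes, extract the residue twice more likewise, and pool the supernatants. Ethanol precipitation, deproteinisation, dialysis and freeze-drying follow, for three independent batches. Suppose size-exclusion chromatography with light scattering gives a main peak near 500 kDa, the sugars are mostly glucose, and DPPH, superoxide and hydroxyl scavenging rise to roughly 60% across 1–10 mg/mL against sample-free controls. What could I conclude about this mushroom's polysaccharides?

I first wonder whether the 500 kDa belongs to the mushroom or to the method. Light scattering measures the chains that survive extraction, and 600 W in 200 mL for 25 minutes per round is a substantial dose. Heat softens cavitation, but long glucans are readily cut by ultrasound, so a severalfold reduction is plausible. Three batches would agree because they share the same damage, which would not cancel.

Next I ask what the sample-free controls lack. Besides polysaccharide, they lack its colour, turbidity and any bound phenolics or protein. At 10 mg/mL, just 0.1% phenolic material supplies 10 μg/mL, enough for appreciable DPPH scavenging. Polysaccharide can also precipitate in alcoholic DPPH or bind iron in the hydroxyl assay. I would add reagent-free sample blanks and measure residual phenolics and protein.

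I would conclude that this procedure yields a glucose-rich, water-soluble fraction with a main peak near 500 kDa and modest scavenging in vitro. I would not present that as the native size, which is probably larger, or attribute the scavenging to the sugar chains themselves. To gauge the breakage, I would prepare an unsonicated 80 °C extract, sonicate half of it, and compare the two size distributions.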